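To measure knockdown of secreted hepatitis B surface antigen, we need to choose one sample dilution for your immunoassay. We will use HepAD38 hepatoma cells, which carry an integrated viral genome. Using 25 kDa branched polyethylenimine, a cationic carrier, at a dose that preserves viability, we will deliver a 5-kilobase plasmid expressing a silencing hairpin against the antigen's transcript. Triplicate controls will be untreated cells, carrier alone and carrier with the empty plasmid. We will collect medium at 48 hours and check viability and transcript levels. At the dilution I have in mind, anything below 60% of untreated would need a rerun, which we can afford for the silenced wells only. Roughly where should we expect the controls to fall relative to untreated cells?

The controls would have to lose more than 40% of their secreted antigen to fall out of range, so I need a mechanism capable of an effect that large. Cell loss is the obvious candidate, since branched polyethylenimine can damage membranes. But the dose preserves viability, and a slight slowing of growth over 48 hours should trim accumulated antigen only modestly.

Could the carrier capture antigen in the medium? It is strongly cationic and could bind negatively charged antigen particles, especially when no DNA occupies its charge. However, a tolerated dose supplies little polymer, and cell surfaces and any serum proteins compete for it. Antigen also keeps being released long after much of the carrier has been bound or taken up. Substantial masking therefore seems unlikely.

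The empty plasmid adds foreign DNA, which could provoke an antiviral response or compete for transcription factors. HepAD38 derives from HepG2, though, and these cells have weak cytosolic DNA sensing. The antigen also comes from an integrated template throughout the culture, while only some cells take up plasmid. If, for illustration, half were transfected and each lost 30% of its output nonspecifically, the well would still read 85% of untreated. Reaching 60% would require those cells to lose 80%, which is more like effective silencing than an empty-vector effect.

Finally, I wonder about the line's tetracycline switch. It controls pregenomic RNA, whereas the surface antigen transcripts have their own viral promoters. With the same culture conditions across wells, it gives me no reason to expect the controls to separate.

I expect both carrier alone and carrier with empty plasmid to sit near untreated cells, roughly 80 to 110%, with the empty plasmid perhaps slightly lower. That range is an estimate, but I am reasonably confident both will clear 60%. Use the dilution you have in mind and keep the reruns for the silenced wells.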